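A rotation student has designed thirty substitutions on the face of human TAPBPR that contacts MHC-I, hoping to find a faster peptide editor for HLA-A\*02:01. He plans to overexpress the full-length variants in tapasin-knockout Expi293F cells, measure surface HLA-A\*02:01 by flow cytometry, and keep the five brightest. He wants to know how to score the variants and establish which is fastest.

**Question 1. Would bright staining show that his five variants edit peptides, and what should he build?**

It would not. Overexpressed intracellular TAPBPR restores surface MHC-I in these cells even when it carries TN6, a mutation that disrupts binding to folded MHC-I. His brightest samples could thus include defective editors. He should put the substitutions into a chimera made of the TAPBPR luminal domain and the HLA-G transmembrane domain. That protein travels to the cell surface, and its wild-type form rescues while its TN6 form does not. This choice matters more than any later calculation.

**Question 2. How should he run and score the redesigned screen?**

He should include empty vector, wild-type chimera and TN6 chimera, stain 24 hours after transfection, and calculate (mutant − vector)/(wild type − vector). Suppose vector reads 200, wild type 1,000 and a variant 1,400. The variant would score 1,200/800, or 1.5, and he should expect TN6 to score about zero. He also needs total and surface TAPBPR measurements for every construct, because a low score may simply reflect poor expression.

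**Question 3. Would a score of 1.5 mean that editing is 50% faster?**

No, because surface rescue is an indirect readout. To measure speed, he should purify the candidate ectodomains and the wild-type ectodomain. He then needs HLA-A\*02:01 carrying a moderately stable placeholder peptide, so that little exchange occurs spontaneously. After adding fluorescent peptide, he should follow loading by polarization at several TAPBPR concentrations. A single exponential fitted to each trace gives an apparent rate, and the slope of rate against concentration is the quantity to compare.

He should choose his five candidates from the chimera screen and take the one with the steepest exchange slope as his fastest editor.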